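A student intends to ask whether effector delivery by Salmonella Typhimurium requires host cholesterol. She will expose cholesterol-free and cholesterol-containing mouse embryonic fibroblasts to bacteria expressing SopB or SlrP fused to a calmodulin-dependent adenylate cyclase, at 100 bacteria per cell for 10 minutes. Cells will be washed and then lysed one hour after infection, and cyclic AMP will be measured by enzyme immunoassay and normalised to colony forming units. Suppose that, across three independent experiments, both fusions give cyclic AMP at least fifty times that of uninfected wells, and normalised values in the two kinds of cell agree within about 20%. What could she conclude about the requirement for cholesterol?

Consider what the reporter experiences. Inside Salmonella it has no calmodulin and is essentially inactive. Within minutes of contact it can be injected into the cytosol, where it binds calmodulin and makes cyclic AMP for the rest of the hour. Undelivered reporter could meet calmodulin at lysis, but the usual acid lysis for this immunoassay stops the enzyme immediately, so that is an unlikely source of signal.

The fibroblast, meanwhile, experiences bacterial contact, ruffling and washing, any of which might stir its own cyclase, as might altered membrane sterols. To mimic delivery, however, it would have to hold cyclic AMP at fifty times baseline despite active phosphodiesterases. I would expect roughly a few-fold at most, and uninfected wells of each cell type cover baseline differences. Bacteria lacking the fusion would confirm this, but are unlikely to change the reading.

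The bacterium also uses effector delivery to invade, so if the colony counts represent internalised bacteria, dividing by them could conceal a partial defect that lowers both numbers. She can check this in her raw values. It could not conceal an absolute requirement, since blocked delivery would leave cyclic AMP near background.

She could conclude that host cholesterol is not required for delivery of SopB or SlrP into these fibroblasts, and that delivery per recovered bacterium is similar under these conditions. That applies to cholesterol specifically, since viable cholesterol-free cells still contain another sterol, typically desmosterol, which may serve in its place.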